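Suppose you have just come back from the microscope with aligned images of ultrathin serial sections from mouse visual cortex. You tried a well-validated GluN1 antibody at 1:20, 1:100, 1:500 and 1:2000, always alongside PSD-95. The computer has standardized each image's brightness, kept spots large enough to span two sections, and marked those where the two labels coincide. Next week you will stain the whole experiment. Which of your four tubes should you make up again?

Pick a dilution that keeps synapse density high. Divide the coinciding spots by tissue volume, and see where that number starts falling. You might expect the proportion of GluN1 spots at synapses to warn you by sinking into background. With this processing, though, matched and unmatched spots disappear together. Your weakest tube can look equally specific while finding half as many synapses, or far fewer. That steadiness makes the proportion useful for ranking rival GluN1 antibodies. It hasn't been widely tested, so draw both curves yourselves.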